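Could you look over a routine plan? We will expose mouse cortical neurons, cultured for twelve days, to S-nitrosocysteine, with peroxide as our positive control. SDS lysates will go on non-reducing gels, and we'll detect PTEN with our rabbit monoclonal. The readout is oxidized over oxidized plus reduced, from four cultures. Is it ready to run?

Not quite. Your control proves that the antibody sees one product, while your treatment may make another. Recognition depends on a small patch of a molecule, and variants with that patch altered can pass for nothing at all. Sugar analysts meet this when a galactose-removing enzyme digests their standard perfectly, yet leaves a galactose cap on zebrafish egg chains untouched, so that it is scored absent.

Peroxide is your well-behaved standard. In rat smooth muscle cells, S-nitrosocysteine makes oxidized PTEN that a monoclonal largely misses, probably because the epitope is obscured. I would suspect this in neurons too, in which case your ratio would understate oxidation.

Add a three-way split of every lysate, untreated included: vehicle, 20 mM DTT and 20 mM ascorbate, for 30 minutes at 25°C in darkness. Quench with sample buffer containing 100 mM maleimide. Measure how far the reduced band falls relative to a total-protein stain. Recovery with DTT would reveal oxidized protein escaping detection, and no recovery with ascorbate would favour a disulfide.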